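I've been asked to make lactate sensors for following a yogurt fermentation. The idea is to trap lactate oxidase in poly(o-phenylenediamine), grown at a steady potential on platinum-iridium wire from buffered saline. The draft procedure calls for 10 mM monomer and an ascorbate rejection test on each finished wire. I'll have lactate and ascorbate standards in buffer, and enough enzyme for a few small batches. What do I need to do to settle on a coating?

I need to measure the lactate signal as well as the barrier. With glucose oxidase on this wire, 10 mM monomer gives roughly one-fiftieth of the sensitivity obtained at 300 mM, while ascorbate blocking remains above 99%. A rejection test would let that weak sensor through.

I can't assume lactate oxidase behaves alike, because the effect isn't established for other enzymes. Even for glucose, results differ between labs. That makes a direct comparison the best use of my small batches.

I'll coat several wires at 300 mM and several at 10 mM, holding enzyme concentration, saline, potential and time constant. For each, I'll fit the linear part of the lactate calibration. I'll also divide the ascorbate current by the lactate current, with each compound at 1 mM, looking for the lower ratio.

Glucose oxidase can be cut from 5 to 1 mg/mL at 300 mM with little change in sensitivity, but I'd have to test that saving for my enzyme.

I'll take 300 mM if its slopes and ratios are clearly better. Otherwise, the draft's concentration stays.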